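Weak responses can arise when surrounding material keeps a reagent away from its target. Opening that material is then both a test and a possible cure.

Consider fluorescent RNA labelling in intact flatworms. Cells far from the surface stain faintly, as though they held little of the transcript. A soak in the clearing solution DEEP-Clear S1 makes labelling brighter and more even without extra probe, possibly by extracting lipids and loosening fixed tissue.

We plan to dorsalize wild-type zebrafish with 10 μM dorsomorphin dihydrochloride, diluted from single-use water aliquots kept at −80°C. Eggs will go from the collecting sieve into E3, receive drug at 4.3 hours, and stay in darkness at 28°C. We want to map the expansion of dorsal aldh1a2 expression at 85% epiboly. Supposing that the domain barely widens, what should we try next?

Nothing in this plan opens the specimen before treatment, so a small effect could simply mean a small internal dose. Match the parts:

- The RNA probe corresponds to the inhibitor.
- The outer tissue corresponds to the chorion surrounding each embryo.
- Apparently scarce RNA corresponds to an apparently minor role for BMP signalling.

The remedies differ, because fixed worms tolerate chemical clearing, whereas these embryos must stay alive. Fortunately, their covering is removable.

Repeat at the same dose with the chorions off beforehand. This salt is reported to lose much of its effect on intact embryos, probably through restricted access, though the loss has not been quantified.

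Treat drug and control groups with 0.5 mg/mL pronase at about 3 hours, until the first chorions collapse. Wash three times in E3, transfer submerged to thin 1% agarose, and dose at 4–4.3 hours. Expect moderate dorsalization, with strong aldh1a2 expression extending towards the ventral midline. Consider a higher concentration only if this fails, since it increases the risk of off-target effects.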